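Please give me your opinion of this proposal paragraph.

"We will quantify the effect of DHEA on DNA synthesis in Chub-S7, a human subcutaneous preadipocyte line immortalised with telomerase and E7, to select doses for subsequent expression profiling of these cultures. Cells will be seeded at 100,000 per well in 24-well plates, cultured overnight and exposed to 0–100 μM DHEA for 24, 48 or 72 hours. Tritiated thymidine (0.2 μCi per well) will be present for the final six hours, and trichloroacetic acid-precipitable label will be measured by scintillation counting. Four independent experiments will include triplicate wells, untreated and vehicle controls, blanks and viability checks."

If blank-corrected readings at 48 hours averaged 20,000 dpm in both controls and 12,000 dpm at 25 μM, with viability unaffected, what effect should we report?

Let's start with what thymidine labelling needs. It was developed on dividing cells that take up thymidine, phosphorylate it and retain it in DNA. Does Chub-S7 qualify? We add 444,000 dpm and recover 20,000, or about 4.5%, so we have ample incorporation without exhausting the label. The seeding is dense, but the controls are clearly still making DNA.

We also assume that DHEA leaves labelling of the precursor pool roughly unchanged. It can inhibit glucose-6-phosphate dehydrogenase and so affect nucleotide supply. However, reduced de novo synthesis would tend to enrich the label and understate inhibition, and we have no indication of a transport or pool change large enough to mimic this drop.

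What about immortalisation? E7 weakens Rb control, so primary preadipocytes might respond differently. But we are choosing doses for these same cultures, which makes this the right material.

The paragraph is sound for its purpose. We calculate 1 − 12,000/20,000 and report that 25 μM DHEA reduced thymidine incorporation, our measure of DNA synthesis per well, by 40% relative to vehicle at 48 hours, without reducing viability. We give the interval across the four experiments and carry 25 μM forward as an active dose for profiling.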